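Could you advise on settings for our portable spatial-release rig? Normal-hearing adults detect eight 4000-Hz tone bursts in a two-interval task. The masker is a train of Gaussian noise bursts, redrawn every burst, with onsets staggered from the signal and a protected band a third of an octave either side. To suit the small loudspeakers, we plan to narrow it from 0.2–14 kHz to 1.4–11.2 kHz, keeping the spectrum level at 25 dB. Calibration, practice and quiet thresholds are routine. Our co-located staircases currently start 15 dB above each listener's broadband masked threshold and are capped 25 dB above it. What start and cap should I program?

Your start and cap only need to move if narrowing the masker shifts the co-located threshold by a good fraction of their margins. The protected band runs from about 3.2 to 5.0 kHz. Excluding it, the noise bandwidth falls from roughly 11.9 to 7.9 kHz, so at a 25 dB spectrum level the overall level drops from about 66 to 64 dB SPL. That is a small change, and overall level is not what chiefly governs detection here.

What matters more is the noise leaking into the auditory filter at 4 kHz, which comes mainly from the edges of the notch. Those edges and their levels stay the same. The energy you remove lies more than an octave and a half below the signal or about that far above it, and at these moderate levels upward spread from below 1.4 kHz should be negligible. Forward masking from the staggered bursts depends on the same nearby frequencies, so it should also carry over.

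Informational masking could be a different matter if the bursts were sparse random tones, because squeezing those into a narrower range would put more signal-like components near the target. Your bursts are Gaussian noise, though. Redrawing them changes the fine structure while leaving much the same spectrum each time, and narrowing at a fixed spectrum level adds nothing near 4 kHz. The tone should remain just as easy to tell apart from the masker.

Small loudspeakers can fill a notch with distortion products, but 64 dB SPL is a modest demand, and removing the bass reduces the cone excursion that causes most of that distortion. If anything, the new band should be reproduced more cleanly.

Keep the start at 15 dB above each listener's broadband masked threshold and the cap at 25 dB above it. I am confident these will serve, and expect the new thresholds to fall within a couple of decibels of the old ones.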